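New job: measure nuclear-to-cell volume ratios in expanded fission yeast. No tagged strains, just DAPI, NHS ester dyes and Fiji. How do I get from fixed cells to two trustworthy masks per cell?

I would take the cell mask from the NHS channel and the nuclear mask from NHS guided by DAPI. DAPI alone underestimates the nucleus because it largely misses the nucleolus.

1. Digest the wall in PEM or phosphate buffer with 1.2 M sorbitol, starting with 0.5 to 1 mg/mL Zymolyase 100T at 37 °C for 30 to 60 minutes. Check that a drop of cells lyses or turns ghostly in SDS, since residual wall causes uneven expansion.
2. Settle cells on poly-lysine coverslips and follow U-ExM, anchoring overnight in 0.7% formaldehyde and 1% acrylamide, gelling, then denaturing for 90 minutes at 95 °C.
3. Stain with NHS ester at 2 to 10 µg/mL in plain PBS for 90 minutes, add DAPI at 1 to 5 µg/mL, and expand in water. Image promptly, as DAPI washes out.
4. Collect unsaturated confocal stacks through whole cells, with roughly 100 nm pixels and 300 nm steps. Use a water objective, because oil distorts depth.
5. In Fiji, blur the NHS channel lightly, apply Otsu thresholding using the stack histogram, fill holes and label cells in 3D with MorphoLibJ. Split touching cells by watershed.
6. Train the Labkit plugin on both channels to recognise nucleus, including the protein-dense nucleolus, versus cytoplasm. If the boundary is unclear, combine the DAPI mask with the adjoining nucleolus, close the gaps and call it an estimate.
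7. Measure both masks with Analyze Regions 3D, excluding clipped, torn, mitotic and septated cells. Expansion factor cancels out if both compartments expand equally.

Check overlays in orthogonal views, and hand-trace about ten cells to test the masks. Then measure at least 50 cells from each of three cultures with fixed settings. Wild type should be near 0.08, and a large departure suggests mask errors or uneven expansion.

If the nuclear edge stays ambiguous, a nuclear pore antibody such as mAb414 is worth testing and needs no tagged strain. You could also stain a spare piece with DyLight 488 NHS ester at 10 µg/mL in 3% BSA/PBS for 2.5 hours. In Plasmodium blood stages, BSA in the dye solution brings out the plasma membrane and nuclear envelope. It may not in yeast, so compare with plain PBS and check that the rim encloses both DNA and nucleolus before building masks from it.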